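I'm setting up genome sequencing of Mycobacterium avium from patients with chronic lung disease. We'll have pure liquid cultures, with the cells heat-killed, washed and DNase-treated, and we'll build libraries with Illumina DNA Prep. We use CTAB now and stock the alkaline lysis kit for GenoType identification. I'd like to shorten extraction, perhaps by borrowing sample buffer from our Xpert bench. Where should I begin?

Most people would heat cells in the Xpert buffer and measure the yield. With M. tuberculosis, that gives extracts that fail library preparation even when yield is high. Begin with your GenoLyse kit, then ethanol-precipitate and bead-clean the DNA. This maps about as well as CTAB, though the evidence is limited and comes from tuberculosis cultures. For M. avium, split a few cultures, including a scanty one, between both methods. Screen with a PCR suited to your species, then sequence, because a band doesn't guarantee good reads. Change over only if mapping and depth per read are comparable or better.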